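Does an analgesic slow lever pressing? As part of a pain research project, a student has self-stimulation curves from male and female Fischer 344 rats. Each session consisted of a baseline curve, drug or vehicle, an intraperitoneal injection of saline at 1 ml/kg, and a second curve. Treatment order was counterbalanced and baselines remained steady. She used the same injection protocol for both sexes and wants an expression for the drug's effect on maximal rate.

Each session's loss, L = maximal rate before minus after, combines handling and drug effects. Vehicle sessions contain only handling, so L(drug) − L(vehicle) isolates slowing. Average these paired differences within each sex and give confidence intervals.

Lactic acid would add a sex-dependent term requiring separate calibration, since females may need about a third of the male concentration. That finding varies between laboratories and should be piloted before using acid. These rats received saline, so the term is absent. Her shared protocol and the ordinary paired analysis stand.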